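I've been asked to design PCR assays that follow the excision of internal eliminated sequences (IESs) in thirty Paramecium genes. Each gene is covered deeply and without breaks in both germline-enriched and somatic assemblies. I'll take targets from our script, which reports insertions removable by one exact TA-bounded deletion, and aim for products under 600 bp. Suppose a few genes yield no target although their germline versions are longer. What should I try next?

Most people would order more sequencing, but deep, unbroken coverage makes missing data an unlikely explanation.

I'm more interested in what the script declines to report. It recognises one shape of event, and a fixed definition like that keeps missing the same kinds of real case however good the data are. Fisheries analysts meet this when they end a trip only at a position logged in harbour. If the transmitter is silent during the call, two voyages read as one.

My unseen harbour call would be a retained spacer just a few bases long. The aligner can't anchor on it, so the IESs on either side merge into one insertion. The script then goes further than the fisheries rule and discards the merged record, because a single cut would remove bases that the soma keeps. I could abandon a gene that has two usable targets.

So I'll pull the rejected insertions, add any sites marked only by stacks of read ends, and try each as a tandem pair. I need two nearby somatic TAs whose spacer recurs, with both TAs, inside the germline segment. Both parts must be TA-bounded and at least about 26 bp, and deleting both must give the exact somatic sequence. Where reads support the spacer and outer junctions, I'll put primers outside the pair and sequence products from a separate DNA preparation.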